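Dear colleague,

Counting macrophages in a mouse's inflamed abdomen is supposed to reveal how well they migrate. Yet sluggish cells can reach normal numbers, possibly because they are as slow to leave as to arrive. Any head count mixes those two movements.

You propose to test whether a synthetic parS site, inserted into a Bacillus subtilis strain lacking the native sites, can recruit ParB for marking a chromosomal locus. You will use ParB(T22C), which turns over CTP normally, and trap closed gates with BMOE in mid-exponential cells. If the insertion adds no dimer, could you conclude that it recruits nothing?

Your band is a head count too, and brisk departures can hide any number of arrivals. Gate closure is your entry and reopening your exit, although here the exit is probably fast. You could throw away a perfectly good site.

Even the complete native set of sites yields barely detectable T22C dimer, apparently because much recruited ParB is open. The hydrolysis mutant E78Q is no rescue, as it closes largely without parS. Please measure recruitment itself. Perform anti-ParB ChIP-qPCR at the insertion, its flanks and a distant locus, normalize to input, and compare with the parent strain. Then check for a fluorescent ParB focus.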